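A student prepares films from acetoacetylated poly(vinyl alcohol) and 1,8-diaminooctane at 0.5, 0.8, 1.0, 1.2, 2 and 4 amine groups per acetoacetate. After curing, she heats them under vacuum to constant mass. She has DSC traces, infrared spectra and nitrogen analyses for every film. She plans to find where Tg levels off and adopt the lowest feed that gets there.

Question 1. When would it be wrong to expect Tg to level off, and does that apply here?

Answer. The expectation fails when a diamine bound at one end can close a favorable ring on its own enamine. With excess 1,3-diaminopropane, this probably produces a six-membered aminal that survives stripping and links no chains, so Tg passes through a maximum. The ring size is n + 3, where n counts the atoms between the nitrogens. Her diamine has eight, which would require an eleven-membered ring. That closure is unfavorable, so her plan is sound.

Question 2. What should happen to the surplus diamine in her films, and what does that mean for Tg?

Answer. Below stoichiometry, adding diamine adds bridges and raises Tg. Above it, many molecules initially attach by one end. During heating under vacuum, a pendant amine attacks another enamine and releases a diamine molecule, which is pumped away. This transamination turns pendant groups into crosslinks. Well-stripped films from the higher feeds should therefore approach the same network and about the same Tg.

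Question 3. How should she work through her data and choose the feed?

Answer. First, she confirms enamine formation by checking that the ketoester bands near 1739 and 1714 cm⁻¹ have given way to bands near 1649 and 1597 cm⁻¹. Second, she checks that the high-feed films retain about one nitrogen per acetoacetate, which indicates that the surplus has left. Third, she reads Tg from every trace by the same convention and notes the transition width. Fourth, she plots Tg against feed and selects the lowest ratio that matches the plateau within measurement scatter, probably around 1.0–1.2. If she also wants to report crosslinking, she measures swelling or rubbery modulus, as for any network. She has no need to hunt for a narrow maximum.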